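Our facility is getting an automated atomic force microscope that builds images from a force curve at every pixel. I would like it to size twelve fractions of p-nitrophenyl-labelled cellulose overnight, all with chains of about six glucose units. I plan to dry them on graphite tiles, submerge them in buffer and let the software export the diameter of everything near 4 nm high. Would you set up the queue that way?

I would load mica before committing a night to it. In tapping-mode imaging under liquid, this dried and rehydrated cellulose appears on graphite as round features with poorly tracked edges. On mica it appears as measurable sheets. Both are around 4 nm high. Your force-curve mode may or may not escape the problem, and if it does not, the software will export convincing but unreliable diameters.

Run one comparison first. Put a single fraction on freshly cleaved mica and on graphite, and give a second graphite tile only water. Dry, rinse and rehydrate all three identically. Image several fields on each with the same probe, scanning each field twice. If outlines change, lowering the force is the first thing to try.

If the water tile shows round features, exclude them from the cellulose count. Even if only loaded graphite shows them, do not assume they are cellulose. Should neither support show sheets, examine the fraction and its deposition. Matching, stable sheets on both would let you use either.

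If only mica gives stable sheets, queue all twelve fractions on mica with repeat scans, and label the output as dimensions of mica-bound, dried and rehydrated sheets.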